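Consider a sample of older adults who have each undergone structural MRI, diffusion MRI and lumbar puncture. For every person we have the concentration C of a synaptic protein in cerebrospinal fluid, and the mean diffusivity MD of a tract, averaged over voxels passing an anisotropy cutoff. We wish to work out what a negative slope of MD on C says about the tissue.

Both measurements may depend on ventricular size. Let V be the standardized residual of ventricular volume regressed on intracranial volume. Dilution gives C = C₀ − aV. With fluid fraction f, MD ≈ (1 − f)D + 4fD, where D is tissue diffusivity. If f grows with V, MD ≈ D + bV.

For independent C₀, D and V, Cov(C, MD) = −ab, which is negative without any biological link. Neither anisotropy cutoffs nor white matter volume hold V fixed, so add V to each protein's regression and compare slopes. Substantial shrinkage leaves the association inseparable from enlargement, though not necessarily artifactual.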